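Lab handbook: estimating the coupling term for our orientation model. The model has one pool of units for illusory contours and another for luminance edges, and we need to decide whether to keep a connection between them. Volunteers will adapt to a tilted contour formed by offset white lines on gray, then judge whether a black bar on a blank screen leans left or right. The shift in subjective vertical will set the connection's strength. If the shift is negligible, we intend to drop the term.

Collect the data as follows before fitting the term.

1. Build a test background with the inducers' orientation, width, spacing and luminance, but no offsets. Mismatched backgrounds weaken tilt aftereffects, so a blank screen alone could make you delete a real connection.
2. Put these continuous lines midway between the adaptor's line positions and draw the black bar on top. The surroundings now resemble the adaptor's without containing a contour.
3. Keep a gray condition of equal mean luminance. It shows how much the estimate depends on the background.
4. Measure unadapted subjective vertical on each background and subtract it from the adapted value there. This cancels additive biases from the lines.
5. Counterbalance the blocks and compare backgrounds within each volunteer, so that order and individual differences do not masquerade as a background effect. Expect more transfer among lines, though much less than between two bars.
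6. Report both estimates and fit the coupling with its background stated. Keep the connection if transfer appears among the lines, even if gray shows none.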